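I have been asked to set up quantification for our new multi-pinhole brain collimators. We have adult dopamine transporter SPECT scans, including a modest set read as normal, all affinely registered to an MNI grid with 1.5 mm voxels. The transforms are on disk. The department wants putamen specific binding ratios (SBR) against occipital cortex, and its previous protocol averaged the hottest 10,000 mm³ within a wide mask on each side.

I need to consider whether that volume represents the same share of everyone's putamen. An affine transform multiplies all volumes by its determinant, DET, which varies inversely with head volume. Native striatal volume follows intracranial volume to about the power 0.4, leaving registered volume proportional to DET^0.6. Copying the protocol would thus pick out just the peak in a small-headed patient and include dimmer edges in a large-headed one. An extra 0.2 in DET can add a tenth or more to normal SBR. Sharper collimators will not remove that geometry.

I will start by expressing each transform from native millimeters to template millimeters, stripping out voxel sizes and inverting it if necessary. Then DET = |det(A[:3,:3])|. I expect roughly 0.9 to 2.0, and I will inspect the smallest heads to be sure they sit at the top.

The essential change is the count. My voxels hold 3.375 mm³, so each side gets **N = round((10,000 / 3.375) × DET^0.6)**. That is about 3,630 at DET 1.4 and 4,490 at DET 2.0. Both masks need to be well above my largest N.

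Next I will average those N hottest voxels, divide by occipital uptake, and subtract one. The lower side determines classification. Normal limits must come from these recalculated values, which should run about 10% lower.

To check the work, I will regress normal SBR on DET before and after the change. I want a weaker positive correlation, a tighter normal distribution, and cleaner separation from reduced scans. That check matters because support comes from one camera with a whole-brain reference. Also, the exponent describes whole striata in older adults, so it may leave some putamen bias.

I could alternatively subtract μ × (DET − mean DET) from fixed-volume SBR, estimating the slope μ and the mean from normal scans. Our normal set is too small for that, so I will scale the count.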